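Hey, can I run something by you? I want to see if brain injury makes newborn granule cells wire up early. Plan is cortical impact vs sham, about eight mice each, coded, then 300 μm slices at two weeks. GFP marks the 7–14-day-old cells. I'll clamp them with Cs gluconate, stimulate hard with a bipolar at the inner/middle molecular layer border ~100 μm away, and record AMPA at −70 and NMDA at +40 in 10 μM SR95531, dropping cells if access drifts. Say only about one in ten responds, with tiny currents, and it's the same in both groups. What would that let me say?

With so few responses, I'd first ask whether the stimulus could be missing inputs that are really there. Cells this young have short dendrites, mostly reaching only the inner molecular layer, but strong stimulation at that border from 100 μm away should recruit both nearby mossy cell axons and medial perforant path fibres. Recording at +40 mV also reveals NMDA-only synapses that you would miss at −70. Sparse, tiny responses are what normal cells of this age should give, so technical failure is an unlikely explanation. A large response in a neighbouring mature granule cell would confirm that, particularly in injured slices.

I'd also consider whether being near the floor hides a difference. It would hide a delay, but you are looking for acceleration, and there is plenty of room upwards. If injury made these cells behave like neurons a week or two older, many more should respond, with much larger currents. A modest shift, say from 10% to 20%, could escape you with only a few dozen cells per group.

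You could therefore say that, two weeks after injury, these immature cells still receive little functional glutamatergic input from the stimulated pathways, with no sign of substantial premature wiring relative to sham. Report the responder fractions with an interval on their difference, since there will be too few responders for useful amplitude or AMPA/NMDA comparisons. Keep the word "glutamatergic" in the claim, because SR95531 blocks the GABAergic inputs that normally arrive first, and leave later integration open.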